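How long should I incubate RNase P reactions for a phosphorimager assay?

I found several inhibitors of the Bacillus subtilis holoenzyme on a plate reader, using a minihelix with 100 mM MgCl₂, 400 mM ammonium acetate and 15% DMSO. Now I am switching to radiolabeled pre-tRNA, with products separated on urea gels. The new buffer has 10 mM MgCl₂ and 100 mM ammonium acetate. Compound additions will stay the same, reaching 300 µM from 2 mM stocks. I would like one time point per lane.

Best answer: You can only choose the time after settling the solvent, and 15% DMSO may leave you with hardly any product band.

Your screen does not show that this amount is safe here. The same holoenzyme can cut a minihelix in 30% DMSO when magnesium and salt are high, but tolerate only around 2% with a pre-tRNA-like substrate when they are lower. This affects cleavage itself, whatever instrument reads it. The evidence covers only a few systems and does not separate substrate from buffer effects, so spend your first gels checking.

First, run compound-free time courses with your labeled pre-tRNA and new buffer at 0, 0.5, 1, 2, 5, 10 and 15% DMSO. Plot fraction cleaved against time and divide each initial slope by the slope without solvent. Acceptable levels give a ratio close to one.

Second, compare that limit with what you need, which is 100 × top dose / stock concentration. Your 2 mM stocks require 15%, whereas 30 mM stocks would require 1%. Stay with DMSO if an achievable level passes.

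Third, if none does, make stocks from fresh solid in PEG 200. A final 10% is a reasonable starting point, but check that the compounds stay dissolved and titrate PEG the same way.

Fourth, pick your incubation time from the linear phase in the chosen solvent. Put a solvent-free lane beside the vehicle lane on every gel, since percentages relative to vehicle cannot reveal a solvent problem.

Finally, use the denaturing gels to confirm correct cleavage and weed out fluorescence artifacts. Follow up with direct binding, dose-dependent substrate displacement and a test for binding to the pre-tRNA alone. Do not expect your plate-reader potencies to carry over.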